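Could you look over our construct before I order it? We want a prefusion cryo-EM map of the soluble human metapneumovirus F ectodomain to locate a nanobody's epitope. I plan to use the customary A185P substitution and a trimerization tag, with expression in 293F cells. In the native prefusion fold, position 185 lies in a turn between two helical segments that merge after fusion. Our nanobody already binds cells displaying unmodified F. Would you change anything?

Order it as designed. A proline misleads when it interrupts a helix that must be straight before fusion as well as afterward, as in HSV-1 gB, where H516P traps an open intermediate. Your position is already a turn in the native prefusion fold, so A185P should suit that state while discouraging the long postfusion helix. Purify the trimer by affinity and size exclusion, add a modest excess of nanobody, and freeze grids. Then classify and refine as usual, and fit the prefusion model to identify the contacts.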